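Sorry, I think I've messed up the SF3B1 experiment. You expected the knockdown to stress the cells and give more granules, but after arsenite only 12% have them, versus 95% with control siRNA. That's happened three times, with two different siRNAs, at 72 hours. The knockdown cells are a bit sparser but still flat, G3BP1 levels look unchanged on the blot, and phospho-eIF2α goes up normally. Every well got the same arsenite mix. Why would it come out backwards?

I doubt you messed up. The prediction was wrong: inhibiting splicing, including by SF3B1 knockdown, suppresses stress granule assembly, and three repeats with two siRNAs suggest that's what you're seeing. Normal phospho-eIF2α shows that the cells sense arsenite, so the block lies downstream.

The likeliest explanation is a shortage of RNA to build granules from. They assemble on mRNA released from polysomes, and three days without SF3B1 can leave transcripts unspliced, retained in the nucleus or degraded. Alternatively, mis-splicing may have depleted another assembly factor, such as UBAP2L or G3BP2. Less likely, granules still form but are too small to score or recruit your marker poorly.

Next, I'd compare 24, 48 and 72 hours of knockdown, confirming SF3B1 loss and matching cell density. Combine oligo(dT) FISH with G3BP1 and eIF3b staining, with and without arsenite. Reduced cytoplasmic poly(A) signal that tracks granule loss would support the RNA explanation, while puncta in the other channels could indicate a marker problem. If the RNA looks normal, blot for those assembly factors.

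Alongside, try pladienolide B (0.5 µM for 6 and 24 hours, titrated for your line) before arsenite. Measure granule area too, since granules shrink before they disappear. A rapid effect would favour RNA supply over gradual protein loss. A ten-minute puromycin pulse in unstressed cells will also show whether translation has already collapsed, leaving few polysomes to release mRNA. Check transcription with ethynyluridine, since blocking it also suppresses granules.

Keep all three experiments, because this could be more interesting than the expected result.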